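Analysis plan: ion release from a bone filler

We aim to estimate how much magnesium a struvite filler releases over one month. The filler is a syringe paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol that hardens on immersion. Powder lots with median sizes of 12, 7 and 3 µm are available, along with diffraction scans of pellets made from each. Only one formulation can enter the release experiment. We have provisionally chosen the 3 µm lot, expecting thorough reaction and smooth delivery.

Base the release experiment on the 12 µm lot, replacing about a quarter with fines only if handling requires it. An all-fine paste can contain almost no struvite after setting, so its release curve would describe the wrong material.

Water must enter this paste by replacing glycerol. Fines appear to obstruct it through narrow pores and an early hardened skin, even in small pellets. That favours dittmarite, with one crystal water, over struvite, with six, without increasing conversion.

The formulation will be qualified as follows.

1. We will confirm particle sizes by laser diffraction in isopropanol. Further coarse powder will be sieved below 355 µm and dry-milled for roughly an hour. Fines will be wet-milled separately in ethanol and dried.
2. We will prepare coarse paste and a 3:1 coarse-to-fine blend, both with salt at 20% of powder mass and 2.95 g of powder per mL of glycerol.
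3. We will record cohesion in water and plateau force in the intended syringe. Complete extrusion alone may not distinguish the pastes. The blend should flow more easily, probably because better packing frees liquid.
4. After three and seven days in water at 37 °C, we will quantify struvite, dittmarite, newberyite and residual Mg3(PO4)2 by Rietveld refinement.
5. We will divide each weight fraction by its molar mass and calculate magnesium conversion as P/(P + 3R). P is the summed moles of the three products, and R is the moles of residual powder. This corrects for bound water but ignores amorphous material.
6. We will select the lowest fines content that handles acceptably and repeat the force and phase checks after storage, which can stiffen the paste and produce dittmarite.

The supporting evidence is limited to one recipe, and the mechanism is inferred, so we will also refine our existing scans to check the trend. Release will be reported alongside measured phase composition.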